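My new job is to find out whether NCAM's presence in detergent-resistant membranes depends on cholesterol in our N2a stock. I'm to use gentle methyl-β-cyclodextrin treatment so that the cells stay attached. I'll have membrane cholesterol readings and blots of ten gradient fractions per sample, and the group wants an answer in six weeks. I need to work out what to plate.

My instinct is to save rotor time by spinning only samples with lowered cholesterol. That could throw away the effect I'm after. N2a cells can lose insulin-degrading enzyme and some flotillin from the light fractions while bulk cholesterol stays level and phosphatidylcholine and sphingolipid shares shrink. Not every lab gets the same result, and NCAM is a different protein, so I'll test our stock. Everything gets spun.

Could I just rely on rescue? No, because added cholesterol reverses even that shift. Perhaps it replaces a surface pool the assay overlooks, or perhaps it compensates for other lost lipids. I need the same dishes either way.

I'll plate four arms, in three independent experiments. One gets vehicle. Three get 5 mM cyclodextrin, serum-free, for 30 minutes at 37°C. Of those, I'll harvest one immediately, give one 1 mM water-soluble cholesterol for another 30 minutes at 37°C, and rest the last equally long without it. That should expose any unaided recovery.

Each arm needs enough material for a cholesterol assay, which will also flag overloading, and for thin-layer chromatography of phosphatidylcholine and sphingolipids against standards. I'll calculate amounts per milligram of protein, as a smaller share needn't mean less lipid. This tells me what fell, though not what moved NCAM.

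From the cold Triton X-100 sucrose gradients I'll take buoyant over total signal for NCAM and flotillin. Membrane totals will show whether either protein was simply lost.

If everything is flat, I'll measure surface cholesterol before touching the dose. If NCAM shifts, cholesterol alone falls, and add-back restores both while resting doesn't, I'll present cholesterol loss as a supported cause. If it shifts with other lipids down, or none, I'll present it as cyclodextrin-sensitive and propose genetically reducing cholesterol synthesis, with all three lipids measured again.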